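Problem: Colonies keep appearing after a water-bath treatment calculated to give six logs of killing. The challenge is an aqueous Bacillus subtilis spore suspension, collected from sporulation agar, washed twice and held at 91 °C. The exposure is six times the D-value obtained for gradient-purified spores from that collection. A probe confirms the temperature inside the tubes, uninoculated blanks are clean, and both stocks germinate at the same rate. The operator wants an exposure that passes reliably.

Likely cause: The exposure was calculated from spores that are easier to kill than the challenge. Purification lowers wet-heat resistance, most noticeably in agar-grown material, and can do so without altering germination, core water or calcium dipicolinate. Purely as arithmetic, a real D-value 1.5 times the assumed one delivers four logs instead of six. That ratio is not a correction factor.

Remedy: Derive the exposure from the twice-washed suspension itself.

1. Document how it was sporulated and washed, along with any sonication, gradient or preheating.

2. Check by microscopy for debris, clumps, vegetative cells and germinated spores. Spin down a sample at an OD600 of 50 and read supernatant protein at 280 nm. Expect roughly 0.3–0.8 mg/mL when crude, 0.1–0.2 after repeated washing and under 0.01 after a gradient. Use these figures only to describe cleanliness.

3. Confirm the diagnosis by splitting two or more independent harvests into twice-washed and purified fractions, with identical counts, refrigeration and preheating.

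4. Follow survival at 91 °C in the treatment liquid. Plot log10(N/N0), with N the survivors and N0 the starting count, and find the time to −6 directly. Use 6 × D, where D = −1/slope, only if there is no bend over that range.

5. Adopt the longest time among the relevant preparations, then add tube warm-up and an allowance for differences between batches.

6. Test the new exposure with that preparation in the coldest tube, starting with enough spores to measure six logs. Repeat the measurement after any change in cleanup.

Cautions: Do not count on breaking up clumps to cure the problem. Shielding by debris or protein is unproven, and preheating may contribute. Support is limited to a few strains, mainly in dense aqueous suspensions at 90–93 °C, which makes step 3 worthwhile. The effect is not established for autoclaves.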